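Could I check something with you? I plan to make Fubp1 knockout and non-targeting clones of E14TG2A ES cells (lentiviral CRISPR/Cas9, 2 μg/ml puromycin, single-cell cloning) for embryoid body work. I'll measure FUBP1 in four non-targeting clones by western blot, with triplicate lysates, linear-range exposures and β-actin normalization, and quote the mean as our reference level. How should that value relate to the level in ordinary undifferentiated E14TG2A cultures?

I'm asking what these clones have been through that ordinary cells haven't. The lentivirus integrates, but it is very unlikely to land in Fubp1 or one of its regulators, let alone in several independent clones. Any polybrene exposure is brief and long past. Cas9 with a non-targeting guide should cause little cutting, so I don't expect a lasting damage response.

Puromycin gives me a moment's pause because it terminates translation, which could deplete short-lived proteins. However, resistant cells inactivate it by acetylation, and 2 μg/ml is an ordinary dose. To bias the ratio, residual stress would have to affect FUBP1 differently from actin through weeks of healthy expansion, which seems unlikely.

Single-cell cloning, with its dissociation and sparse plating, could favour variants or partly differentiated colonies. Differentiation could shift both FUBP1 and β-actin, but a substantial bias would need a sizeable differentiated fraction in several clones, and I would expect to see that as flattened colonies. The coating, medium and trypsin should be the same as for the parental cells. Lysis and transfer also treat both alike, and linear-range exposures deal with actin saturation.

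I therefore expect your mean to be approximately the level in ordinary undifferentiated E14TG2A cultures, a ratio near 1, with individual clones scattering by a few tens of percent as a rough estimate. It is a sound reference, provided you harvest at similar density under self-renewal conditions, before forming embryoid bodies. I would quote it as relative FUBP1/β-actin, with the spread among the four clones.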